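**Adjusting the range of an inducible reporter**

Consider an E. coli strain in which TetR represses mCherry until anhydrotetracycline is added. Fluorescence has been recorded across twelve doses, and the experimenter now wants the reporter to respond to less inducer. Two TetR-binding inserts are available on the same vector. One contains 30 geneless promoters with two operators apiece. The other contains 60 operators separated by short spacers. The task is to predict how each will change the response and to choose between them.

Begin by calculating sites per cell as repeats × operators per repeat × plasmid copy number. The inserts tie, but that does not make them interchangeable. Operators outside promoters sequester TetR more effectively, even when the promoters being compared drive no gene. The spacer-separated insert should therefore leave less free repressor and move the response further toward low doses. The price is a brighter uninduced state and a smaller fold induction.

Interference from transcription initiation is a possible explanation, but it has not been separated from the effect of spacing. The size of the advantage must be measured in each system.

Prepare several lengths of each design, with empty vector as the zero-decoy control. Extend the dilution series downward until every responsive curve shows its lower plateau. Fit a Hill function with a baseline, omitting midpoints for nearly flat curves. Plot midpoint, leak and fold induction against sites per cell, keeping the designs separate. The counts that produce equal effects give their relative potency. Select the shortest array that reaches the required sensitivity with tolerable leak.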